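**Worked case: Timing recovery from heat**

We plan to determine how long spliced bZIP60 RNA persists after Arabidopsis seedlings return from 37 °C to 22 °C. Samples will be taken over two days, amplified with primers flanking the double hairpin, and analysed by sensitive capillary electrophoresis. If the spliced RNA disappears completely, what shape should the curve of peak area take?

Late in this series, an enzyme will be copying a mixture that contains much folded starting material and almost no target. Under such conditions, a minor side reaction can dominate the reading. Libraries of RNA ends offer a precedent: their reverse-transcription primer can give rise to tags that behave like real ones, possibly by being copied itself.

Here the source would be unspliced cDNA, which remains after recovery. Its byproduct would lengthen the apparent response and might be interpreted as a memory of heat.

Expect the curve to fall to a low floor above zero. PCR reproducibly makes a little spliced-size product from unspliced bZIP60, probably on account of the double hairpin. Measure that floor with genomic DNA replicates, approximately matched to the samples' unspliced input and amplified in the same run. Subtract it before estimating recovery time. If late samples require conditions that saturate the unspliced peak, quantify the whole series against transcribed spliced RNA and plot background-corrected copies per microgram.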